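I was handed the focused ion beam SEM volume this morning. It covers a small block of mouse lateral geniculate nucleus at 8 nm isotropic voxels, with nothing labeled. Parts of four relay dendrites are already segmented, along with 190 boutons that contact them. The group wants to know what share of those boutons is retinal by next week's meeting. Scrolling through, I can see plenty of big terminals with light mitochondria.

I could just count those, but I might be counting interneurons too. Their dendritic terminals, F2 boutons, are about as big as retinal ones and can have pale or ambiguous mitochondria. Finer voxels won't remove that overlap, and I can't assume I'll resolve flattened vesicles or symmetric synapses.

First I'll score mitochondria through consecutive slices as pale, dark, ambiguous or absent. I won't set a size cutoff, since that would lose small retinal boutons. Boutons without mitochondria stay in my total, and I'll look along their axons, expecting mostly dark ones.

Most of my week should go to the next two checks. I'll go over the entire surface of each pale or ambiguous bouton, and anything that both receives and makes synapses gets called F2, however light it looks. Then I'll trace the survivors. A parent dendrite bearing presynaptic sites means interneuron, while an axon with pale mitochondria throughout supports retina. In a block this small, many will run off the edge, and those stay unresolved, as do unclear cases.

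With N boutons overall, R passing and U unresolved, I'll present a putative retinal fraction of R/N to (R+U)/N. That covers only classification uncertainty. I'll add how many pale boutons turned out to be F2, and split the fractions by branch order and by X-like dendrites (with triads) versus Y-like ones (with adherent junctions and no triads).

Afterward I'll reopen the triads. If one of my "retinal" boutons synapses onto another, the recipient is probably F2.

The evidence for this overlap is thin, lacks label confirmation and is mixed across labs, so I can't borrow a correction factor. I'll have a colleague score confirmed interneuron terminals blind, shuffled among other boutons, to see how often they look retinal with our stain.

If I run out of time to screen, my slide will give the pale count as putatively retinal and say it may include interneuron dendritic terminals.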